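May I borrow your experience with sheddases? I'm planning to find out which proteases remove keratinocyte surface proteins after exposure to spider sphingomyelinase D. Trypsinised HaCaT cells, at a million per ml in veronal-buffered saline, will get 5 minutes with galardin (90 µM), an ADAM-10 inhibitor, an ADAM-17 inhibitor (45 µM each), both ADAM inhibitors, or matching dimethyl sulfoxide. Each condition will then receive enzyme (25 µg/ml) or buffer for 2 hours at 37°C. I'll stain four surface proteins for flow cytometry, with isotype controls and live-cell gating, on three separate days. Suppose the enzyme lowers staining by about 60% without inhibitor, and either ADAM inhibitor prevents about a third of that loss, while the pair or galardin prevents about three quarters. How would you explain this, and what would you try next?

Your cytometer measures accessible epitope, so shedding, internalisation and masking could all lower the signal. Sphingomyelinase D alters membrane lipids, making internalisation a reasonable alternative. But if no metalloprotease were involved, you would expect the loss to persist with galardin. Instead, it falls from about 60 points to 15, and the ADAM inhibitor pair does the same. Your inhibitor-plus-buffer samples will show whether that is merely a raised baseline, while the solvent controls and live gate cover the main toxicity artefacts.

Trypsin may remove some epitopes beforehand, but the buffer cells share that treatment. Provided their staining is comfortably above isotype, it would not explain an enzyme-dependent loss that inhibitors prevent.

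Selectivity is the more serious limit. At 45 µM, ADAM inhibitors can affect each other's targets and other metalloproteases, and your pair also doubles the total dose. However, if each already blocked both ADAMs fully, combining them would add nothing. If both partly blocked one target with simple saturation, doubling the dose would raise protection from a third to roughly a half. Reaching three quarters, the same as galardin, fits complementary contributions better, although a steep dose response could imitate it.

I would read this as mainly metalloprotease-mediated shedding, with ADAM10 and ADAM17 the likeliest contributors. The effects are approximately additive, so there is no need to invoke synergy, and the remaining quarter could reflect incomplete inhibition or internalisation. Next, look for released ectodomains in supernatants cleared of vesicles, ideally with the matching membrane stubs in lysates. They should rise with enzyme and fall with galardin. Then knock down or knock out each ADAM and both together, and titrate the inhibitors, including each alone at 90 µM. Assess the four proteins separately, since their preferences for the two proteases may differ.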